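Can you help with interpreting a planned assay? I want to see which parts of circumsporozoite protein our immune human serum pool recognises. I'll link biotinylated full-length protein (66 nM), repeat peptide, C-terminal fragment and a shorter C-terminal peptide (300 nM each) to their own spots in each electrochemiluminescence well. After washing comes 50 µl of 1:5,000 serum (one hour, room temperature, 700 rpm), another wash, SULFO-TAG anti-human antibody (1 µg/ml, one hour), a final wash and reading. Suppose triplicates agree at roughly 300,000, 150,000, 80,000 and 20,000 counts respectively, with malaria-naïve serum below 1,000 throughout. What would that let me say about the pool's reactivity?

The first thing to consider is whether anything besides antigen could generate those counts. Linkers and the electrode surface can bind serum or detection antibody, but naïve serum meets the same materials and stays at least twentyfold below your weakest signal. Antigen straying between spots is also unlikely to explain the results with the usual linker quenching and tight biotin binding. Even the weakest spot would need roughly 7% of the full-length signal to transfer.

Biotinylation and tethering can mask epitopes, and a short peptide may lack the disulfide-stabilised fold of the larger C-terminal fragment. Washing then favours antibodies that hold on well, especially those binding repeats with both arms. These effects could shift counts severalfold, and the full-length protein is also coated at a different concentration. That limits comparisons between spots, but would not create the immune-versus-naïve difference on each.

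You could say that the pool recognises full-length circumsporozoite protein, the repeat region and the C-terminal region, including at least one epitope in the shorter peptide. The signals are at least 300, 150, 80 and 20 times naïve background, with the repeat giving the strongest signal among the fragments under these conditions. Those counts are not shares of the antibody response, so they don't establish that half the antibody targets repeats or that a quarter of the C-terminal antibody targets the short peptide. For identifying which regions the pool recognises, your assay does the job.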